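It would be easy to take a blank PCR as proof that a cat has no gut parasites. Apparently, though, automated extraction lets faecal inhibitors through with the DNA. Washing the faeces in chloroform and methanol beforehand reduces the inhibition.

I also read about USER II, an enzyme mix that opens hairpin adapters in sequencing libraries. It cuts poorly in a heat-inactivated ligation but well after column cleanup, probably because an unidentified inhibitor is removed. Both samples seem ready while still carrying something from their past.

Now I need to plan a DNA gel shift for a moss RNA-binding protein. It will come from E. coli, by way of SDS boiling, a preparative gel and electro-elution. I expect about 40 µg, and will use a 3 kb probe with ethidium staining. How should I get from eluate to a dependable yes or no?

I would again be trusting processed material to be clean, when surviving impurities can quench the following step. My counterpart to those inhibitors is host RNA, which can come through all three stages and probably blocks the surface that DNA needs. The error would be a false no. My cleanup differs in adding an enzyme that can itself bind DNA, so it needs its own control.

I will treat half the eluate with RNases A and T1, trying 0.5 and 20 units per 500 ng for 30 minutes at 37°C, and mock-treat the rest. I will run matched titrations, DNA with RNase only, and both halves without probe. I will believe a poor shift only after confirming solubility and checking RNA removal by gel and A260/280. For stubborn RNA or precipitated protein, my fallbacks are anion exchange and on-column urea washes with refolding.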